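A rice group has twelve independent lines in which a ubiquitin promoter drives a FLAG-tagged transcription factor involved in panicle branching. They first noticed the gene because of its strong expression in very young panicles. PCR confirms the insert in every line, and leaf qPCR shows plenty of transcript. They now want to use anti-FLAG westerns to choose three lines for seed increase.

Most people would blot a leaf from each line. Consider, though, how a band arises. Protein P is translated from transcript m at rate s and degraded with rate constant k:

dP/dt = sm − kP, so at steady state P = sm/k.

The promoter keeps m high in most organs but does not control k. If the proteasome clears this factor rapidly in leaves, a good line looks blank there. Inhibitors in the extraction buffer cannot restore protein lost before harvest.

We therefore need tissue where k is small, and the best first guess is where the native gene is most active. Blot young panicles beside leaves, with nontransgenic samples of both and transfected protoplasts as a positive control. This pilot matters because the guess rests on limited evidence. Then compare all twelve lines at one stage in the tissue that worked.

The equation also explains how to investigate blanks: lower k in living cells. Give the line's leaf protoplasts 50 µM MG132 or DMSO alone, and extract at zero, two and four hours. A band seen only with MG132 suggests proteasomal turnover.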